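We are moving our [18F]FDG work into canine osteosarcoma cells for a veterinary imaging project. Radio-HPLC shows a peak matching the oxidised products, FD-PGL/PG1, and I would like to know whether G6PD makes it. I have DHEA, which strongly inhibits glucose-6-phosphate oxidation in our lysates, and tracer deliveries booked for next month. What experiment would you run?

Most people would add DHEA and expect a smaller peak. However, inhibition measured with glucose-6-phosphate cannot predict even the direction of FDG metabolism. DHEA and G6PDi-1 can raise both FD-PGL/PG1 and uptake in cells where G6PD knockdown lowers the metabolite and H6PD knockdown barely changes it.

Repeat your lysate assay using FDG-6-phosphate, with and without DHEA. Then silence G6PD and H6PD separately, confirm depletion by immunoblot, and label the intact cells. Credit an enzyme only if its loss shrinks the peak. Evidence is thin and laboratories disagree, so check the direction in your canine line.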